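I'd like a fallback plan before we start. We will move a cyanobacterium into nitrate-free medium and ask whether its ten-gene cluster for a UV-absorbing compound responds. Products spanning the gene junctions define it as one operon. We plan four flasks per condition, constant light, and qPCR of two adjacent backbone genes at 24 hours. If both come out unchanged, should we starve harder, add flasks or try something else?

Before doing either, consider that you would have sampled two members of a set of ten, both with the same job. Linked genes needn't change in parallel. Extra start sites, premature stops or differences in RNA lifetime are probably responsible when they don't, and junction products exclude none of these. They show only that some RNA molecules cross each boundary.

Under nitrogen starvation, a cyanobacterial operon can contain falling, rising and apparently unmoved genes at once, although we don't know how common that is. Your pair might be among the unmoved, or might respond on another day. You would then call the cluster insensitive, and extra flasks would tell you nothing about the other eight genes.

Record such a result as no detectable change in those two genes at 24 hours, since belonging to an operon doesn't qualify them to represent it. Then run an amplicon for each remaining gene on your leftover cDNA. Follow with all ten in starved and control flasks, sampled at the same time daily through starvation and refeeding, and measure compound per cell and chlorophyll alongside. Keep the genes separate in the analysis, because an average can cancel opposite responses. Call the cluster unresponsive only if all ten genes have confidence intervals that exclude a change you would care about.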